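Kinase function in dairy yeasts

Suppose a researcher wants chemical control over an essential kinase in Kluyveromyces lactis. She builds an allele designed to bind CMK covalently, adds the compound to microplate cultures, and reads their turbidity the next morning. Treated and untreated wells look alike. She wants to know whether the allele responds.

Overnight turbidity can conceal a response, because inhibition in broth may begin fading within one cell cycle. She should spot serial dilutions of mutant and parent onto agar with about 10 µM CMK and onto solvent-only agar. Plates can sustain inhibition for days, and drug-dependent growth loss confined to the mutant demonstrates sensitivity. In broth, she should assay substrate phosphorylation at 15 minutes, or redose every 20–30 minutes and verify by immunoblot. Findings vary among laboratories even for Saccharomyces, so a new species calls for comparing both formats.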